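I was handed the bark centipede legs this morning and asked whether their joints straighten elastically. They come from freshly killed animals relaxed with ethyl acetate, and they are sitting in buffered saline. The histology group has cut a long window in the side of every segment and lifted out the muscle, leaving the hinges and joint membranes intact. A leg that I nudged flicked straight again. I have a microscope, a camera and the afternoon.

Could anything besides a spring be doing this? With an intact detached leg, I would worry about hemolymph held behind a narrow coxa. Bending can pressurize that fluid and drive the leg straight, even with the trunk gone. But every segment here has a window open to the bath. There is no closed space in which pressure could build, so removing the coxa to drain the leg would tell me nothing new. I can run an ordinary recoil test and read it at face value.

First, I will check each joint for accidental tears and note which animal and leg position it came from. Everything stays submerged, since drying changes the stiffness of cuticle.

Second, I will hold the segment on the body side of the joint, with the plane of bending square to the camera, and record the resting angle.

Third, I will bend the joint by a fixed amount, hold it for the same brief interval each time, and slip the needle away cleanly. I will film several releases and keep their order, in case handling weakens the joint.

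Fourth, I will calculate return time as the number of frames divided by the frame rate, and note how much of the bend is recovered. I will summarize by animal, because repeated bends are not independent specimens.

Fifth, to locate the spring, I can cut the ventral membrane in a few joints while leaving the dorsal hinge alone. If they stop returning, the membrane is implicated.

If the return is consistently quick, I will report elastic extension in these preparations. Hand bending gives only a rough description, and the windows may have altered the mechanics, so any claim about force would need torque measured across angles. I also cannot say how much a living centipede adds through trunk pressure or pushing on the ground.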